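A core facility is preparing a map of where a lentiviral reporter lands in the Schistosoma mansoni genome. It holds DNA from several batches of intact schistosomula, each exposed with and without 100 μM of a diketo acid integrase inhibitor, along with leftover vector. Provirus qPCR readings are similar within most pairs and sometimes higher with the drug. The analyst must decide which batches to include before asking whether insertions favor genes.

**1. What would a quick selection get wrong?**

Keeping only batches with a drug-induced drop could discard transduced material. In whole schistosomula, expect roughly equal or even higher signal with inhibitors, including those needing no activation. Support for this is limited to a few compounds in one laboratory, so verify the batches directly.

**2. What should qualify a batch?**

Its DNA should contain authentic vector–genome junctions, and its vector should pass a heat control. Expose fresh larvae to matched doses of DNase-treated stock, either active or held at 65°C for two hours. Heating should bring early and late cDNA near background at 24–48 hours and clearly lower relative provirus. For junctions, demand the vector end and 30 or more uniquely mapped host bases at mapping quality 30.

**3. Which sites belong in the analysis of gene preference?**

Remove duplicates and merge sites within 250 bases. Then analyze separately those where the terminal CA of the long terminal repeat directly joins host DNA. Expect very roughly one in ten, possibly fewer. The others may include recombination or library artifacts that distort the map.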